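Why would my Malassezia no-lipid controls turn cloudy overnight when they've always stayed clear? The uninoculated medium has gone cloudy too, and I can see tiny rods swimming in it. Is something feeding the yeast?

Your medium is contaminated with bacteria. Swimming rods aren't Malassezia, which is a nonmotile budding yeast, and the cloudy uninoculated medium shows that they got in without your inoculum. Many bacteria grow overnight without lipid, so there is no need to suppose that anything is feeding the yeast.

Autoclave and discard that medium and the cultures made with it. Repeat the whole run, including the lipid tubes, because their readings will include bacteria too.

These are the likely sources, in order:

- The medium bottle may have been contaminated during use or inadequately sterilised. Make a fresh batch, autoclave it at 121°C for 15 to 20 minutes or filter it at 0.2 µm if heat sensitive, and store it in single-use aliquots.
- A stock added after sterilisation, such as glucose, buffer or detergent, may be carrying them. Remake and filter it, starting with anything shared or recently changed.
- Tubes, tips or pipettes are more likely if the bottle is clear and only the dispensed medium clouded. Open fresh sterile supplies and clean the pipettes and work area. Keep bottle caps clear of the water bath as well.

To find the source, spread 100 µL of each stock and the old medium, before discarding it, on LB or nutrient agar. Incubate at about 30°C for one to two days. Your Malassezia shouldn't grow there overnight, so quick colonies identify the culprit. Test even clear stocks, since refrigeration can hide contamination. If the stocks are cheap, simply replacing them all is faster.

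Restart from a frozen stock or a plate that never met this medium. Streak on Dixon agar, pick a single colony and check it under the microscope. Meanwhile, incubate an aliquot of the new medium for 48 hours to confirm that it stays clear.

If your only culture is contaminated, rescue it on Dixon agar with 50 µg/mL chloramphenicol, then confirm that it is clean without the antibiotic.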